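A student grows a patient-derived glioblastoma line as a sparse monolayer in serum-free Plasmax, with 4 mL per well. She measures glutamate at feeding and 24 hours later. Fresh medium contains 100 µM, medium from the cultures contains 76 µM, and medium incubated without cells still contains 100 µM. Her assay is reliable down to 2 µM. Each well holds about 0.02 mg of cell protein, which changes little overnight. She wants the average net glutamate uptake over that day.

Question 1. When would two samples taken a day apart fail to give an uptake rate?

They fail when glutamate runs out between them. Established glioblastoma monolayers in this medium can remove the whole 100 µM in about 3 hours, after which a sample shows only how much was supplied. Such cultures need sampling in the first hours. Findings differ between laboratories, so check the final concentration in your own wells.

Question 2. Did that happen here?

It did not. Her sparse cultures leave 76 µM, far above the assay's limit. The cells still had about three quarters of their supply, so the amount missing reflects their activity, and the ordinary subtraction is valid.

Question 3. What should she report?

The cell-free medium was unchanged, so no correction is needed. A fall of 24 µM in 24 hours is 1 µM per hour. Multiplying by 4 mL and dividing by 0.02 mg gives an average net uptake of 200 nmol per hour per mg. She should state her density and volume alongside it.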